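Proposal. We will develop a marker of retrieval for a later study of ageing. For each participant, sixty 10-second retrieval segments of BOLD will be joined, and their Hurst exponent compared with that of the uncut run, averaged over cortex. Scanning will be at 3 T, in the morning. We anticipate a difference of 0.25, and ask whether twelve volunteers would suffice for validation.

Review. The sample size rests on a contrast between an edited record and an unedited one. Editing can move any index of temporal dependence, and extra participants only make that bias more precise.

Joining brief task segments generally raises the BOLD exponent by about the amount you anticipate, bringing it near segmented rest, possibly in part because the usable scales shrink. Twelve volunteers could thus appear to validate a retrieval marker that mostly measures splicing.

Please power the study on a contrast between series that are spliced alike. Compare retrieval with sixty equally long encoding segments, and with shuffled rest segments of matching total length, over common fitting scales. Phases may differ by only hundredths globally, while regional effects can be much larger. Name your regions in advance, pilot the paired differences in each, and calculate recruitment from those differences and their variability.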